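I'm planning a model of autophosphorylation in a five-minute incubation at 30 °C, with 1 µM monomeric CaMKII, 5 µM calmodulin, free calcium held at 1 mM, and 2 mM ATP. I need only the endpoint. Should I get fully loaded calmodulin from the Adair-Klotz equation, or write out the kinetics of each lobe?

Your first option replaces a binding process with its final state. That can mislead when the ligand runs short, or when the readout arrives before the slower sites have filled.

With limiting calcium and readouts of seconds, it can put simulated CaMKII autophosphorylation 100-fold or more above lobe-resolved kinetics, probably because the lobes are rarely loaded simultaneously. The severalfold loss from letting only full calmodulin bind hardly dents that excess.

Your free calcium, though, stays at 1 mM. Binding cannot drain it, and both lobes saturate within a tiny fraction of your five minutes. Essentially all the calmodulin is therefore fully loaded throughout, in either description. Use Adair-Klotz, let the fully loaded form bind kinase, and integrate pairing and phosphorylation to your endpoint.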